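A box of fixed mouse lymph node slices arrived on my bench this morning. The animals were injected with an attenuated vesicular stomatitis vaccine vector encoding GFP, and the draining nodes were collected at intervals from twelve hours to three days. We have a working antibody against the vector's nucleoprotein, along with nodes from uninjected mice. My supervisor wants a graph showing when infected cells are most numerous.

The position of a peak depends on detecting cells equally well early and late. Can I assume that of GFP? In fox tonsils containing rabies vaccine, it matches nucleoprotein on day 1, yet later misses some heavily stained cells. If that happens here, a green count could put my peak too early. The fox evidence is slight and concerns a different system, so I must compare the markers across my series before committing.

I will stain every time point for nucleoprotein in far red and choose fields using that signal. Uninjected nodes and slices without primary antibody will give me a threshold. After identifying nucleated cells with positive cytoplasm, I will measure their GFP, tallying any green-only cells separately. These nodes are rich in macrophages, so I will flag antigen confined to phagosomes.

For each mouse, I will compute f = antigen-only cells / all antigen-positive cells. If f grows over time, my graph will use all antigen-positive cells per surveyed volume. If it remains negligible, GFP will serve. Neither count alone proves that cells are releasing virus.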